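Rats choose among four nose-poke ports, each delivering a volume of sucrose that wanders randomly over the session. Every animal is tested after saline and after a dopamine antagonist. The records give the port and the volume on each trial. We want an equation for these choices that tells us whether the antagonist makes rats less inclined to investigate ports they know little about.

Three influences produce each poke, and each needs a term.

The first is expected reward. Noisy observations of a random walk lead to a Kalman filter with mean μ and variance v. After reward r, the chosen port has gain K = v/(v + observation variance), giving μ ← μ + K(r − μ) and v ← (1 − K)v. Every port's variance then grows by the drift variance.

The second is information. Knowledge of a port goes stale while the rat samples elsewhere, so let U_i count the distinct other ports tried since port i, from 0 to 3, with untried ports at 3. This can fit as well as Kalman uncertainty or better, although it is a provisional default.

The third is habit, which needs the most care. Suppose each poke leaves an urge to return that fades by a fraction α per trial. Summing these urges gives a trace, zeroed each session and updated for all ports:

H_i ← H_i + α(1[i chosen] − H_i).

Combining the values held before the poke gives

P(i) ∝ exp[β(μ_i + φU_i + ρH_i)],

where β is inverse temperature, φ is directed exploration and ρ is perseveration.

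The usual previous-choice bonus forces α = 1, discarding older habit. Because ports with high H tend to have low U, that habit is absorbed as a lower φ. A drug that weakens habit then raises the fitted φ, which can cancel a real decline. Habit can change in strength or duration, so estimate hierarchical drug shifts on both ρ and logit α, alongside β and φ. The group shift in φ answers the question.

Evidence for such masking is limited, so check it here. Look for choice effects beyond lag one in a regression on past choices and rewards. Within each condition, cross-validate both habit terms crossed with both uncertainty measures, reporting each φ shift in its own units. Finally, confirm that simulated parameters are recovered and that shifts in only ρ or α leave φ unmoved.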